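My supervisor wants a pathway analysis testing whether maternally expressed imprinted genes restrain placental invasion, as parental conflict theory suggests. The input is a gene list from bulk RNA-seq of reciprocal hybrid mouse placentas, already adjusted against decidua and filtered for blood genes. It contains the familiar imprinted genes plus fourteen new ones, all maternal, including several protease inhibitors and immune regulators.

All fourteen additions are maternal, which worries me. Maternal cells hugging invasive trophoblast enter placental samples, yet are too diluted in whole decidua for the adjustment to remove their specialized transcripts. Those genes could produce exactly the invasion enrichment we hope to see.

I'll run the analysis on validated imprinted genes only, and check the fourteen in spatial data for maternal expression at the boundary. They may still be imprinted, but each returns to the list only when cultured trophoblast or genetically verified fetal cells show the bias.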